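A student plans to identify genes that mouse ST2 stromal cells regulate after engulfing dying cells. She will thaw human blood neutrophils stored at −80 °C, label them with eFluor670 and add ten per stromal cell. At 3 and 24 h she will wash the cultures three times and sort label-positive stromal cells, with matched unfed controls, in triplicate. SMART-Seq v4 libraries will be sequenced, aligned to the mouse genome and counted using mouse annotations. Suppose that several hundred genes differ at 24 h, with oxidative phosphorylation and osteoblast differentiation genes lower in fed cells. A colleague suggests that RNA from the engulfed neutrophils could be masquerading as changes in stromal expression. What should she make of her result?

Only the fed samples contain human material, so any error from it would not cancel against the controls. Mouse-only alignment is also an imperfect filter, because reads from conserved human genes can map to their mouse counterparts. The question is how much survives. A neutrophil holds, roughly, tens of times less RNA than a cultured stromal cell, and thawing followed by phagosomal digestion should destroy most of that. Oligo-dT priming and sequence mismatches reduce its contribution further, especially by 24 h.

The direction matters too. Contaminating reads add counts, so they could create a few apparent increases. Lowering stromal genes would require them to occupy a large share of the library, and that dilution would be broad and largely removed by normalisation. It would not single out oxidative phosphorylation and osteoblast genes. Alignment to a combined human and mouse reference would cheaply check any suspicious increases.

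The other unmatched feature is that fed cells are selected for uptake and bathed in neutrophil debris, whereas controls are neither. Selection would need a markedly distinct pre-existing subpopulation to explain the result, which is less likely in an established line. Released contents could contribute, however, and label-negative cells from the fed wells would help to separate exposure from uptake.

She should treat the result as a real stromal response: cells that have taken up dead neutrophil material express less of the oxidative phosphorylation and osteoblast differentiation programmes at 24 h. Carried-over RNA is an unlikely explanation. Whether respiration and differentiation actually fall requires functional assays.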